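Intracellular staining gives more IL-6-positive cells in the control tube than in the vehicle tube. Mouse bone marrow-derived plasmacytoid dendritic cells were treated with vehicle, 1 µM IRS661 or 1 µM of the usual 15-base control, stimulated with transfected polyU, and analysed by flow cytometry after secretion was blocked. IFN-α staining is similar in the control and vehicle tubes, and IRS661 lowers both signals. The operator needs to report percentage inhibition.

**Likely cause.** The control may be activating the cells. This 15-mer can trigger both cytokines on its own and add to polyU-induced IL-6, making the antagonist look stronger by comparison. Matching IFN-α in stimulated tubes does not clear it. Evidence is sparse, so check by staining cells given the oligo without polyU. Further purification is unlikely to help.

**Remedy.**

1. Switch to scrambled IRS661, preserving its length, base composition and phosphorothioate backbone. Exclude the 5′ inhibitory motif, CpGs and guanine runs.
2. Dose both oligos at 1 µM, and revalidate after any increase.
3. Prepare vehicle, scramble and antagonist tubes with medium, with transfection reagent and with complexed polyU. Stain every tube for both cytokines.
4. Keep the scramble only if it consistently stays at background without polyU and tracks vehicle with polyU. Replace it if it stimulates, or lower both doses if it inhibits.
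5. Subtract the unstimulated vehicle frequency, then compute 1 − (antagonist frequency / vehicle frequency). Confirm that using the scramble as denominator gives a similar answer.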